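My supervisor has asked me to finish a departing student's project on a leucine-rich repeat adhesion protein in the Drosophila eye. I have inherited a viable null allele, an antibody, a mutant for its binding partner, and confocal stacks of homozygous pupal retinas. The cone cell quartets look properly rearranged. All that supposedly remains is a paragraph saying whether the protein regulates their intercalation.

These stacks tell me what happens when all cells lose the protein together. If junctions compete through relative adhesion, that loss could leave the contest even, however many retinas I count. I need to make neighbors differ.

1. I will generate small, marked FLP/FRT clones with the inherited allele, so that a change of allele cannot explain any discrepancy.

2. I will record the position and genotype of each cone cell and both enclosing primary pigment cells. Even if the antibody shows nothing at the central junction, the protein might work at the quartet's outer edge.

3. I will classify ommatidia by loss in the anterior and posterior cones, which part, the polar and equatorial cones, which join, or the pigment cells. I will also distinguish one mutant member of a pair from two. This step matters most, since one arrangement may fail often while another hardly ever does, and averaging them would blur the effect.

4. Once wild-type quartets have finished, I will score each cluster as completed, still holding its old junction, stuck at a four-way vertex, or abnormally sorted. Each class's defect rate is the sum of the last three outcomes divided by all clusters scored in that class.

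5. I will compare every rate with entirely wild-type ommatidia in the same retinas and with entirely mutant ones. Failures concentrated in mixed clusters would point to differences between neighbors.

6. I will see whether the vulnerable positions agree with the antibody pattern and with clones of the partner mutant.

The balance explanation is inferred from just two interacting proteins in this tissue, where residual activity was possible. Even a clear defect would show only that an imposed imbalance disrupts intercalation, leaving open whether a natural one drives it. If all classes are well sampled and normal, I can write a firmer negative. Today's paragraph can say only that intercalation survives uniform loss and that unequal loss is untested.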